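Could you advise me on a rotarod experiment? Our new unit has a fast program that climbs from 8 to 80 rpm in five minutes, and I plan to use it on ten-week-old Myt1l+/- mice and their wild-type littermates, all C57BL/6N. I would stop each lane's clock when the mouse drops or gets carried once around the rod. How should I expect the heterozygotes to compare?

A mouse's stay on the rod consists of time before its first passive rotation plus time afterward. Even on this fast ramp, Myt1l+/- mice lose time mainly afterward, so expect your rule to show no detectable difference although they fall sooner.

Note the first full turn, keep timing until a fall or 300 seconds, and count rotations. If there are none, use the trial's end for both times. Compare genotypes on both, since falls alone invite an unsupported claim of poor coordination. Then check weight, grip and beam walking before explaining the gap.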